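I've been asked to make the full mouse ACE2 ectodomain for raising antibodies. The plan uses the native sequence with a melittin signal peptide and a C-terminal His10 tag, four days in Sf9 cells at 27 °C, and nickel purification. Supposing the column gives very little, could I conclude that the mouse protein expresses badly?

My product is an enzyme, and it will spend days beside something it might attack. Mixtures go on reacting until they are stopped, so a late measurement undercounts the original form. Mouse blood waiting on ice can lose most of its arginine, probably to an enzyme in the tube.

ACE2 trims residues from C-termini, which is where I'm putting the tag. Nickel would miss any trimmed molecules, and I could abandon a construct that expresses well.

The human ectodomain is secreted normally from Sf9 cells but loses much of its tag, probably by self-digestion. For mouse, that is only a suspicion, so I'll blot pilot supernatant with anti-His and an antibody recognising mouse ACE2. Two weak signals would suggest poor expression, while strong ACE2 with weak His would indicate tag loss.

In that case I'll test the mouse equivalent of T371W, since immunisation needs no activity. This pocket-blocking mutation gives about 10 mg/L of human protein, whereas protecting the tag with EDTA gives 1 mg/L or less.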